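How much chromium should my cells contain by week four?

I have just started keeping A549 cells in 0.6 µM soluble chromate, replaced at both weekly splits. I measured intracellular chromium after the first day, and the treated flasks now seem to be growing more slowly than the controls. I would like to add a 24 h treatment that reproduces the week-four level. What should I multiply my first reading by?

For planning, use about one third. It seems natural that trapped chromium would build up, especially with slower division, but repeatedly passaged A549 cells can level off below their first-day value despite fresh doses. Your matching treatment may therefore be only about 0.2 µM.

That fraction is not widely established, so measure your culture weekly until it is steady. After subtracting untreated background, calculate 0.6 µM × steady burden / first-day burden. Test higher and lower doses at the same harvest density, and read your final dose from that curve.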